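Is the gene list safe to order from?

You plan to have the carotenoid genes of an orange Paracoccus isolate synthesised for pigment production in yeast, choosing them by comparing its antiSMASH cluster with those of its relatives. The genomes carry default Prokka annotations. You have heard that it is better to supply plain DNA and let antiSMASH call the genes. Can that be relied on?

Most people would first submit the Prokka files, but these omit any coding sequence overlapping a predicted RNA, even an opposite-strand tRNA. Your order could lack a pathway enzyme.

Supplying plain FASTA with `--genefinding-tool prodigal` reliably prevents that loss, because Prokka's rule is never applied. Gene finders can occasionally miss genes for other reasons, so follow up remaining absences with tblastn. Rerun the isolate and all its relatives, match genes by protein similarity and order, and order from that list, including recovered genes with close carotenoid homologues.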